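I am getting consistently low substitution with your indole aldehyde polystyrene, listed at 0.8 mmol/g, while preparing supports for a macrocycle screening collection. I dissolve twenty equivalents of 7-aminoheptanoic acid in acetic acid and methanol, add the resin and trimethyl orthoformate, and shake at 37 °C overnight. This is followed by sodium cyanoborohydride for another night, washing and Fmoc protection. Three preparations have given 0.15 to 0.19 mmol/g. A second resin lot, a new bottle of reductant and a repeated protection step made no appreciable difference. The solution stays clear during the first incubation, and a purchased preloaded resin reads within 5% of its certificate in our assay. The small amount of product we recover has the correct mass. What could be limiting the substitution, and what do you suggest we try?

The likeliest limit is the orthoformate. Despite the acid, 3 Å molecular sieves drive imine formation better in this system. Your controls argue against the resin lot, reductant, protection and assay. Allowing for added mass, full conversion would give about 0.62 mmol/g.

For 150 mg of resin, dissolve your twenty equivalents in 7.5 mL of glacial acetic acid, add 5 mL of anhydrous methanol and 5 g of sieve beads, and shake with the resin at 37 °C for 18 hours. Decant the suspension, rinsing the sieves with the supernatant. Reduce overnight with 30 equivalents of cyanoborohydride, vented in the hood because hydrogen and HCN can form. Wash out sieve dust with methanol before protection. The gain may vary, so run your current method alongside.

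If loading stays low, check swelling by comparing bed volumes of 100 mg of resin in your mixture and in THF. A strong DNPH test on well-swollen product beads would confirm leftover aldehyde. If swelling is poor, preswell fresh resin in THF and include as much THF as solubility allows in both steps.

Failing that, use the amino acid's allyl ester, provided your route tolerates palladium deprotection. Try ten equivalents each of ester and cyanoborohydride overnight in DMF with 1% acetic acid, neutralising any amine salt with DIPEA.

Your existing batches may still serve, since low loading favours cyclisation over oligomerisation.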